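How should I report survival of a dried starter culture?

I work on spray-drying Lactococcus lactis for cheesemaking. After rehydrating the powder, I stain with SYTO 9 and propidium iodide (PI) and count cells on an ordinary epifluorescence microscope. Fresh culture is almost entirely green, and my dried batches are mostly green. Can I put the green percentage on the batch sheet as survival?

Best answer: Label it "at most this percentage of imaged cells survived", and give the red percentage as minimum damage.

SYTO 9 can stain the cell's edge, and PI does not replace it there. If a damaged cell loses its nucleic acids, it has nothing to turn red. What remains is a green ring that your microscope shows as a normal dot.

This is known mainly from qualitative images of ethanol-treated Staphylococcus aureus, and reports from other labs are mixed, so test it in your lactococci. Examine dried, fresh and killed samples by structured illumination, viewing each channel separately and concentrating on the green cells. Count filled green cells without PI (I), cells with red interiors (R), and hollow green cells without PI (H). The intact fraction is I/(I+R+H). If a fifth of your green cells were hollow, your current figure would be 1.25 times the intact fraction.

Look for red coats around green centres too. They suggest extracellular nucleic acids and, if frequent, invalidate both limits. Finally, put plate counts on the sheet, because an intact cell may still fail to grow.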